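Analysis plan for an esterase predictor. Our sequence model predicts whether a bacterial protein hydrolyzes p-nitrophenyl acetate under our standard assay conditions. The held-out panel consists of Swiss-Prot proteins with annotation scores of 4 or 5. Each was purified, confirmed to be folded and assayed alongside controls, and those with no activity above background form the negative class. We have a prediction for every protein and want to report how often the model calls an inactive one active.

We will divide the number of flagged negatives by the total number of negatives, at the threshold fixed before testing, and report this false-positive rate with a binomial confidence interval.

Such a rate can be inflated when proteins count as negative merely because their records lack EC numbers and catalytic-activity annotations. Some of those proteins are enzymes, so their other annotations must be graded first. Here, every negative was tested for the very activity being predicted. No annotation audit is needed, and positive calls on these proteins will count as model errors.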